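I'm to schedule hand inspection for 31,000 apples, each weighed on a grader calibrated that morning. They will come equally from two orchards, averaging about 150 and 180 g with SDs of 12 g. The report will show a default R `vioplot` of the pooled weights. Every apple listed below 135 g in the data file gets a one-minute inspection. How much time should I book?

Scale error would be the first worry, but the same-day calibration covers it.

I do notice overlapping groups being shown as one smoothed outline, which can erase the notch between them. These are 2.5 SD apart, where default `vioplot` draws a single bulge, probably from oversmoothing. That would mislead me if I had to say whether the weights were unimodal.

My workload, though, comes from counting rows in the file, and no drawing changes those. The report can go ahead as planned. If weights are roughly Gaussian, about a tenth of the lighter orchard's fruit falls below 135 g, or some 1,650 apples. I'll book 28 hours and confirm with `sum(x < 135)`.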